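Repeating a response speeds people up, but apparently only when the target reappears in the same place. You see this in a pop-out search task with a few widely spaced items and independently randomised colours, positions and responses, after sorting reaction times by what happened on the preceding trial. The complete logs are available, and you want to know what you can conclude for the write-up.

**Possible cause.** Your sorting describes only the latest response. Earlier ones may help at other positions even when that one clearly does not.

**Check.** Return to the unfiltered logs so that exclusions cannot shift the lags. For each of eight lags, code response and colour matches as +0.5 and mismatches as −0.5. Note whether the present target position was then a target, a distractor or empty. Enter everything in one mixed regression, including response-by-position interactions and participant-varying effects. Estimate the different-position benefit at lag one, its average over older lags chosen beforehand, and the difference.

**Compare explanations.** Swap the response terms for Σ R_k × λ^(k−1) × g(d_k), with R_k the response code, λ retention between zero and one, and d_k the distance between targets. Fit each participant by maximum likelihood with g constant, zero except at the same position, or exp(−d/σ). Compare AIC and held-out blocks. Overlay fitted and observed lag profiles, since even the winner can misjudge when transfer occurs.

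**Report.** Write "strictly position-specific" only if both the recent and older estimates exclude meaningful transfer. Delayed transfer rests on little evidence and its mechanism is unsettled, so rely on your own intervals.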